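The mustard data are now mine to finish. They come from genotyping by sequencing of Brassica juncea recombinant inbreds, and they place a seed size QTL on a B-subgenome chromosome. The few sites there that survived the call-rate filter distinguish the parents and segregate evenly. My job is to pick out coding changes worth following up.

Homoeologous sequence can stand in for a missing copy. Misplaced A reads could give an evenly segregating "allele" where one parent has no B segment, so ranking coding changes is premature. I will recover the filtered sites and look for consecutive tags absent from one parent and the same half of the lines. Then I will sequence a product amplified from both subgenomes in each parent. Finding only A bases at distinguishing positions would suggest B is gone. I am reasoning from sparse array evidence, which makes that direct check essential.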